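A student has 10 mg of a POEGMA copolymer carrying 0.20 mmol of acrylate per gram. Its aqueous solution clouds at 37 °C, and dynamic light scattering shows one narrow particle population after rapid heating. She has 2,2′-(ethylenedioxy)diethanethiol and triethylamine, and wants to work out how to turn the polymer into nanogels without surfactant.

Begin with the origin of the signal. Above the cloud point, chains associate whether or not bonds join them. A hot diameter therefore establishes only collapse.

A network also requires dithiol and amine beside the acrylates. Chains collapsing from water plausibly leave both outside, giving small aggregates that redissolve. Dithiol added later would face the same obstacle. It follows that all three components should precipitate together from a shared solvent, tetrahydrofuran (THF).

Each dithiol can consume two acrylates, so the starting dose is 0.5 × 0.010 g × 0.20 mmol/g = 1.0 µmol, or 0.18 mg. Combine this with the polymer and catalytic triethylamine in 20 mL of THF. Without delay, drip the solution into 60 mL of rapidly stirred, salt-free water at 70 °C. Maintain that temperature for two hours, vented in a fume hood.

Finally, cooling removes the reason for unbonded chains to associate. A network will swell, then shrink on reheating, while mere aggregates disappear. She needs this check because the partitioning explanation is unmeasured and the procedure rests on a single copolymer.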